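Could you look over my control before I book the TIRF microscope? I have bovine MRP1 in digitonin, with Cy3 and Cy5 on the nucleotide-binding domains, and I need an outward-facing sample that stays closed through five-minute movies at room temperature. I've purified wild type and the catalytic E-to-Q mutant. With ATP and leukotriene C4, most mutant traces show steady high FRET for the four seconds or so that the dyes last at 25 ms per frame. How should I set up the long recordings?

Most people would simply use that mutant, but in MRP1 it reopens after roughly half a minute, as wild type does. It looks locked because it recloses quickly and your traces are short. The same substitution holds TmrAB for tens of minutes, so success depends on the protein.

Set up three chambers with 5 mM Mg-ATP and 10 µM leukotriene C4 throughout: mutant, wild type, and wild type plus 1 mM orthovanadate. Vanadate needs hydrolysis, so it belongs with active enzyme. It raises MRP1's closed occupancy, but you must establish the lifetime yourself.

Preincubate for 10 to 20 minutes. That timing is untested, so check fresh fields until the high-FRET fraction stops rising. Try 300 ms frames at lower power, then reduce exposure further to reach five minutes.

Score occupancy and closed dwells in every chamber, counting never-closing molecules separately. Get the bleaching rate from irreversible losses and use 1/τ_closed = 1/τ_observed − k_bleach. You want a clear gain over untrapped protein, and over 430 seconds to keep half closed throughout. If neither trap qualifies, use closed segments only, censoring at opening.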